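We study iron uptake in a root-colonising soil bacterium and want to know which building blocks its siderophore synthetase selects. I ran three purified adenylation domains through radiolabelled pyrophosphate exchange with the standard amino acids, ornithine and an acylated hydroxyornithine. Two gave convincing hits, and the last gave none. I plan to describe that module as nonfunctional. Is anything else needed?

Calling it nonfunctional could remove a real step from your pathway. Your assay sees only adenylation that runs backwards. Evidence for active but silent domains is limited, and irreversibility is an inferred explanation, so test yours directly with hydroxylamine, which captures the forward product.

Repeat the full panel for 16 hours at 30 °C with 150 mM hydroxylamine, 10 µM protein, 5 mM substrate, 10 mM ATP and 15 mM MgCl₂ in 75 mM Tris, keeping everything at pH 8. Mix with one volume of 0.7 M HCl containing 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid. Clear by centrifugation and read absorbance at 540 nm. Correct each reading with a matching protein-free blank, and pursue the best substrate that clearly beats a reaction lacking amino acid.

Your acylated hydroxyornithine binds iron by itself, so examine it by mass spectrometry instead.

Verify candidates by intact mass with the module's phosphopantetheinylated carrier included. Each residue adds its amino acid mass less 18.01 Da. Should multiples appear, cut amino acid and ATP to roughly two per protein to expose single loading.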